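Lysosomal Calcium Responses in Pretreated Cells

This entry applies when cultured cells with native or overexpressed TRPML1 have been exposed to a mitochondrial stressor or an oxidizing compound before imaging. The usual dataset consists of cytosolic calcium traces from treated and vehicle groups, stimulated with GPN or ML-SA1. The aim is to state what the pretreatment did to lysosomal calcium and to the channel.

1. Interpret the two probes jointly, allowing them to move in opposite directions. Prolonged ROS exposure increases TRPML1 opening, which can lower the store while accelerating agonist-evoked release. Store size alone can thus predict the wrong direction, including under overexpression.
2. Titrate ML-SA1 to a submaximal dose, because saturation can conceal enhancement.
3. Give each probe its own sister coverslip in Ca²⁺-free solution containing 1 mM EGTA. This excludes influx and keeps one probe from spending the other's calcium.
4. Calculate (treated peak − baseline)/(vehicle peak − baseline) for each probe, so that their changes are comparable.
5. Classify the pair. Reduced GPN with increased ML-SA1 points to sensitized channels that leak continuously. If both are reduced, depletion is likely, although sensitization remains possible. If only ML-SA1 is reduced, suspect inhibition or channel loss.
6. Verify by whole-endolysosome patch clamp, because the pipette fixes luminal composition, whereas GPN is indirect and can also mobilize ER calcium.
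7. Include 5 mM N-acetylcysteine during pretreatment. It should largely prevent a ROS-dependent rise in basal current. This control is established for currents, so validate it before relying on it for imaging.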